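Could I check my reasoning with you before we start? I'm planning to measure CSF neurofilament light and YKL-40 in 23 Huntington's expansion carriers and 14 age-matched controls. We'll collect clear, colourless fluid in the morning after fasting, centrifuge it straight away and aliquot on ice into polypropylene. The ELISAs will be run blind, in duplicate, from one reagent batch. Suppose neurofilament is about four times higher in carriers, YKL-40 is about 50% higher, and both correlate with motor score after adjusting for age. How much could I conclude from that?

Assay range is the first consideration. CSF neurofilament is roughly a few hundred pg/ml in controls, putting carriers in the low thousands, while YKL-40 is roughly 100 ng/ml. Both suit standard ELISAs at appropriate dilutions, and saturation would shrink the differences. Typical imprecision of roughly 5 to 10% is well below either effect.

Blood contamination is also too small to matter. Clear fluid contains well under 1% blood, and plasma concentrations of both proteins are normally below those in CSF. Both are stable over this brief handling period.

Age raises both markers by roughly a few percent annually, so even a residual mismatch of several years could not explain a fourfold rise and would explain little of a 50% rise. Matching and adjustment address it adequately.

The results would support the conclusion that both markers are elevated in carriers and track motor severity beyond age, consistent with axonal injury and glial activation. Neurofilament provides the stronger separation, while YKL-40 values will probably overlap considerably between groups. With 23 carriers, the correlations should be calculated within that group and their strengths will be approximate. This is a sound cross-sectional association, although it would not establish disease specificity, causation or prediction of individual progression.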